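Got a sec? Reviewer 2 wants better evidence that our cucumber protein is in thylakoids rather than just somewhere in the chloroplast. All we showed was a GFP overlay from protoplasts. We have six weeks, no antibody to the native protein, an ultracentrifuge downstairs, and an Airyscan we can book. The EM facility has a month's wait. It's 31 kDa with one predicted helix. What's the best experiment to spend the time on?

I'd fractionate chloroplasts expressing your existing fusion and blot with anti-GFP. That separates thylakoids from envelope and stroma, and needs no native antibody.

This week, order anti-GFP and antibodies to Lhcb or D1 (thylakoid), Tic40 or Toc75 (envelope), and RbcL (stroma), checking cross-reactivity. Material is the main constraint, so first confirm that you can detect the fusion, at about 58 kDa less any transit peptide. Pooled cucumber protoplasts keep you in the native species, but agroinfiltrated Nicotiana benthamiana gives far more material if you have a binary vector and can borrow plants. If you use protoplasts, compare lit and dark incubations before scaling up, since darkness can leave a thylakoid membrane protein in the stroma, though yours may be unaffected.

- Isolate intact chloroplasts on a 40%/80% Percoll gradient, working cold and in dim light. Keeping plants dark the night before reduces breakage by starch.
- Lyse in 10 mM HEPES with 4 mM magnesium chloride and protease inhibitors. Pellet the thylakoids at about 3,000 g for 5 minutes and wash them three times.
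- Spin the first supernatant at 100,000 g for an hour to separate crude envelope from stroma. If envelope contaminates your thylakoids, run the lysate on a 0.3/0.6/0.93 M sucrose step gradient instead.
- Blot equivalent proportions of every fraction, with an untransformed control. You want the full-length fusion to follow the thylakoid marker and not the envelope marker.
- Wash thylakoids with 1 M NaCl or 0.1 M sodium carbonate, with Triton X-100 as a solubilization control. Resistance to carbonate supports an integral protein, although single-helix proteins can be partly extracted.

Allow two weeks for setup, two for three independent preps, and two for repeats and writing. Add one Airyscan session with stromal and envelope markers as supporting evidence, bearing in mind that proteins in unstacked thylakoids sit between the bright grana. I'd skip immunogold EM, since the queue leaves no time to optimize it.

If expression is too low to blot, fall back on importing radiolabelled precursor into pea chloroplasts, followed by thermolysin treatment and the same fractionation. That also answers any objection to the tag.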